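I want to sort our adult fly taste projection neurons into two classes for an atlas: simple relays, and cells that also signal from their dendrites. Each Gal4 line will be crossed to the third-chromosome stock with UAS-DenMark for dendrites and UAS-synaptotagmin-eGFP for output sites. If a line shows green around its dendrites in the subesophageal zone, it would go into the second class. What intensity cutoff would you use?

A cutoff drawn from those brains alone could fill your second class with simple relays. With this stock, the adult subesophageal zone stains green across different taste projection neuron drivers, whether it holds their dendrites or their terminals.

Start by crossing the stock to flies that have no Gal4. Process several progeny brains with your atlas samples, keeping reporter dosage and microscope settings equal. Wherever these controls stain, retain only signal clearly beyond their range at that location.

For whatever remains, even with blank controls, first try a third-color membrane label, ideally in single-cell clones. Look for spots that track the branches in individual optical sections. Then ask whether tagged Bruchpilot-short, a separate release-site marker with its own Gal4-free control, marks the same branches.

*"Will comparing against the controls definitely sort the lines correctly?"*

No. It reveals only expression that needs no driver, and the green could instead come from other Gal4-positive cells or marker overflow. Admit a line to the second class when it passes both follow-up tests, and list the others as unresolved.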